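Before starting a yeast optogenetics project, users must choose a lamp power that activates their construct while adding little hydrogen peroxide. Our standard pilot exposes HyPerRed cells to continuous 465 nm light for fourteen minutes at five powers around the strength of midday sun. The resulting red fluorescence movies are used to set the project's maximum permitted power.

1. Never approve a power because fluorescence failed to rise. Despite mounting peroxide, bleaching can leave traces steady for some two minutes, then pull them down, faster at higher power. Verify this sparsely documented timing yourself.
2. Repeat every exposure with peroxide-insensitive C199S, because the signal is only the sensor's slower fading relative to it.
3. Normalize cells to their pre-exposure brightness, then divide by the normalized C199S mean at each power and frame. This cancels bleaching if both probes share it.
4. Choose an effective power whose ratio stays near 1, since higher ratios indicate added peroxide.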